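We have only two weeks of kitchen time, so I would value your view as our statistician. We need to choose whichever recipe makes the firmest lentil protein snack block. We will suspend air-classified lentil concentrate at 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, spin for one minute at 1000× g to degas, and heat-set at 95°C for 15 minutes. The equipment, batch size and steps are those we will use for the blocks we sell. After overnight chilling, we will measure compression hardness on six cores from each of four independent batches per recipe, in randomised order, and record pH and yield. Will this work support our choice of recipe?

The calcium additions correspond to roughly 37, 75 and 112 millimolar at 150 grams of protein per litre. Those levels can aggregate lentil proteins and lower the pH, so firmness may rise and then fall as the gel coarsens. Four levels including zero can reveal such a pattern. The pH shift would complicate an explanation of the mechanism, but it belongs to each recipe's effect and does not bias a choice among them.

The spin deserves a closer look, because air-classified concentrate contains insoluble particles and some starch, and calcium may add larger clumps. A particle 10 micrometres across and 20% denser than its surroundings, in a liquid a hundred times as viscous as water, would settle about six millimetres in a minute at 1000× g. Degassing could therefore concentrate solids towards the bottom, by different amounts in different recipes. That would mislead if the commercial blocks were made without spinning or in other vessels. Here the equipment, batch size and steps are the same, so any settling will also occur in the product. The same holds for heat penetration and chilling.

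A block could also become harder simply by losing water. For a decision about firmness, that is still a real gain, and the recorded yield will show what it costs in saleable weight.

Cores from one block share their preparation, so the effective replication is four batches per recipe, with six cores steadying each batch mean. Sixteen batches leave twelve degrees of freedom for error, giving a 95% margin on a single pairwise difference of about one and a half batch standard deviations. Large differences should be clear, while choosing wrongly between nearly tied recipes would sacrifice little firmness. Randomised order protects against drift in the instrument.

Yes, this work is very likely to support a sound choice among the four recipes, because it measures the property wanted on blocks made as they will be sold. Go ahead as planned.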